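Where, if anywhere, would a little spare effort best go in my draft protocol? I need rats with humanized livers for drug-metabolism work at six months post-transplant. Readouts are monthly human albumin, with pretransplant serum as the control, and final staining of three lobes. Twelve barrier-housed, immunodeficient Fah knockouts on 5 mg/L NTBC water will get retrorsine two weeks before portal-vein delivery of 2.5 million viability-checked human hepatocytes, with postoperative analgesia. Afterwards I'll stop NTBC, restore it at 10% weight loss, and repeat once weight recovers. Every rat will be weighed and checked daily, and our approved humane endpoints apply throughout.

Serum human albumin registers secretion by the graft, and staining registers the area it occupies in the sampled tissue. Both are meant to show a liver humanized enough for metabolism work. Pretransplant serum exposes cross-reaction with rat albumin, three lobes guard against patchy engraftment, and monthly sampling reveals a fading graft. Viability testing and immunodeficient hosts address the obvious reasons for cells failing to establish.

The balance carries a less secure inference. It registers body mass, while a 10% fall is taken to mean that liver injury is sufficient to favour human cells but still reversible. For that to hold, injury must develop gradually, weight must follow it promptly, and restored NTBC must act before the liver fails. Nothing stated shows this sequence in these rats after this conditioning.

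There are reasons to doubt it. Without NTBC, toxic tyrosine metabolites accumulate throughout the host liver. Retrorsine has deliberately blocked the division that would replace dying hepatocytes. The 2.5 million donor cells amount to around one percent or less of a rat's hepatocytes, and only some will engraft, so they offer almost no early support. Complete withdrawal therefore risks acute liver failure before much weight is lost. Fluid retention could further mask the loss, and a sick rat may drink too little to receive its rescue dose. Daily checks and humane endpoints limit suffering, but cannot make the injury reversible. With all twelve on one schedule, much of the cohort could be lost in the first cycle.

The spare effort should go into a short, approved pilot of NTBC reduction before any human cells are committed. Two or three retrorsine-treated rats should be stepped down from 5 mg/L, with ALT and bilirubin followed alongside weight and the full dose restored at any sharp deterioration. If they reach zero, lose weight gradually and recover on rescue, the drafted cycling can stand. If injury outruns weight loss, the main cohort should instead cycle between the full dose and the lowest tolerated dose, for fixed periods set by the pilot.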